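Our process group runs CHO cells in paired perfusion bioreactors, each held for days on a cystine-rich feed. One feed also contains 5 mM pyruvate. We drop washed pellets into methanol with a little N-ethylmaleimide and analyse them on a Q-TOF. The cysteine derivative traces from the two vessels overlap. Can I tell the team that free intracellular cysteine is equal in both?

Not from those traces. Pyruvate stores cysteine in a reversible adduct, which even a little N-ethylmaleimide empties, so unequal free pools can give overlapping signals. Put your next pellets into reagent-free 80% methanol. By HILIC, measure 1DC and 3GC (both m/z 194.0482, positive mode), which cysteine forms irreversibly with triose phosphates inside cells. Identify and normalise them with labelled standards, then compare vessels at equal cell volume. Treat this proxy as unproven in your system until it tracks cystine feeding, and rule out differences in triose phosphates or conjugate export.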